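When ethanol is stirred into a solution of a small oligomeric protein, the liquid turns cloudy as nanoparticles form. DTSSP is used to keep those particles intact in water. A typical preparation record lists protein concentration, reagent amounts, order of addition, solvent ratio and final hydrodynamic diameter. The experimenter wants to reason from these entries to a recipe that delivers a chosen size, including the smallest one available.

Start with what the diameter records: how much protein remained together after assembly. Suppose two touching clusters separate at rate s or become covalently linked at rate kC, where C is the DTSSP concentration. The chance that a contact is locked before it breaks is kC/(kC + s). This rises with C, and ethanol supplies many contacts. Crosslinker intended to halt growth can therefore promote it. The model is an untested explanation and cannot predict diameters.

The expression is smallest at C = 0. For minimum size, desolvate without DTSSP, pellet, and redisperse in amine-free aqueous buffer. Crosslink there, where particles are less crowded together, using 5 mM DTSSP for one hour at 4 °C before quenching with Tris. The dose argument does not automatically extend to this later step.

For greater sizes, raise C during assembly while holding ethanol at 4:1, since solvent ratio appears to be the weaker control. Express dose per subunit as C (mM) × subunit mass (kDa) ÷ protein (mg/mL). Calibrate each protein against replicate batches fixed only afterward, and measure recovery to detect redissolution.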